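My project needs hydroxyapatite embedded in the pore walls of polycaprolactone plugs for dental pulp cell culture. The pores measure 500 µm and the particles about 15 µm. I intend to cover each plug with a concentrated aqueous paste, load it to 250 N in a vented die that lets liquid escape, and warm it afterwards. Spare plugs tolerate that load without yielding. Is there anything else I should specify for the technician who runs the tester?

A force alone leaves out the setting most likely to decide your result, which is plunger speed. Your technician may default to 1–5 mm/min. That can deliver 250 N and a nearly bare interior, probably because the paste sheds its water through the vents and becomes immobile before filling the plug. Small particles do not protect you from this.

Write the request like this: "Drive at 150 mm/min without slowing until 250 N, then stop. Test a spare first, and bring the cutoff down if the peak runs over."

Warm the plugs within their powder cake to slightly above your polymer's calorimetric melting peak. Once they are cool, give them 30 minutes of sonication in water, dry them, and compare their weights with the starting values. Examine a cut face too.

The drainage explanation is tentative, and the best rate may differ for your materials. Ask for a few plugs at, say, 5, 50, 100 and 200 mm/min with identical load and heating, and settle where extra speed adds no more mass.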